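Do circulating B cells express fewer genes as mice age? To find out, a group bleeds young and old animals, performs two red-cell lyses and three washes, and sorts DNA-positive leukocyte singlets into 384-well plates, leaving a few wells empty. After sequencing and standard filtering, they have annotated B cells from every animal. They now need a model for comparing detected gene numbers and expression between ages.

The model follows from what enters a well. Lysis leaves some red cells and RNA-rich reticulocytes alive. Being small and without nuclei, they can share a droplet with a B cell without changing its DNA signal. The B cell supplies enough genes to pass filtering, while its companions supply mostly globin. This can affect around 40% of passing wells, sometimes heavily.

If globin takes a fraction f of N counts, only N(1 − f) remain for everything else. Other genes appear weaker, and rare transcripts go undetected. A plain comparison would therefore attribute any difference in carryover to age. The procedure follows from this.

1. Because the extra RNA is mostly globin, score each well as the mean of log(normalised counts per million + 1) across Hba-a1, Hba-a2, Hbb-bs and Hbb-bt. Also record f, which is globin counts divided by total counts.
2. Because cells arrive whole, they can produce separate peaks. Draw histograms of the score and each gene, looking for a peak near zero and higher ones where all four rise together. An even background shared by the empty wells suggests ambient RNA.
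3. Because depth and scaling move the peaks, define tiers at your own valleys. Without valleys, use the continuous score.
4. Because the B cell is still present, keep wells with a clear identity and sufficient non-globin depth.
5. Because globin affects both outcomes, fit each as outcome ~ age + tier, with animal as a random effect. This is the central step, since it compares cells with similar contamination.
6. Because preparations vary, tabulate tiers by animal, plate and age. Confirm that clusters do not track tiers and that age effects remain in globin-free wells.

Treat tiers as categories, since they may reflect red-cell maturity as well as number. The expected frequency rests on little evidence and the gain from adjustment is unmeasured, so count your positive wells and compare adjusted with unadjusted fits.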